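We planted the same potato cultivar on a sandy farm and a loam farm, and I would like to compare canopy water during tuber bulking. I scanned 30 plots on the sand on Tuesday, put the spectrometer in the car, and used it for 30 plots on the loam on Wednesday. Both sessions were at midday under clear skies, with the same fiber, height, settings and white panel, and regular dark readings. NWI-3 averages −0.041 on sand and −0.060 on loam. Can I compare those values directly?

Yes, you can. Water indices from two locations need converting to a common scale when they come from different optics, because a change of mirrors or grating can shift readings at 970 nm even after white referencing. You carried one spectrometer between the farms on consecutive days and kept its setup, so your values already share a scale.

Go ahead with the ordinary analysis. Screen the spectra for saturation or bad panel readings, calculate NWI-3 = (R970 − R880)/(R970 + R880), and average repeated scans to get one value per plot. Then report the difference between the farm means with a Welch confidence interval, or account for blocks if your layout has them.

The loam mean is more negative by 0.019. If the interval excludes zero, that supports more canopy water in the loam crop on those dates. Describe it as a difference between these two fields, since one farm of each kind cannot isolate the effect of soil type.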